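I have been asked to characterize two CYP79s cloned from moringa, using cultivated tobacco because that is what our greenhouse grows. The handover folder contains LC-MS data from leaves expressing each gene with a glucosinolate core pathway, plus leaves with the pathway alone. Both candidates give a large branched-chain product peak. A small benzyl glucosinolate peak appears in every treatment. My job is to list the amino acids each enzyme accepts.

The large peaks will survive any correction, but the phenylalanine call depends on what that small peak means. Deducting the control assumes the leaf keeps making its share after a CYP79 arrives. In Nicotiana benthamiana, that share can vanish. If my tobacco behaves similarly, I could erase real activity, however many replicates I run. The evidence is slim and concerns very active enzymes, so I need to check in this host.

1. I will run the candidates beside two controls, one without a CYP79 and one with CYP79D2, which uses valine and isoleucine. Downstream genes and each strain's dose will match, and I will measure every product in both.

2. I will tabulate unsubtracted amounts next to both controls and the detection limits.

3. I will compare the controls. If CYP79D2 lowers benzyl glucosinolate, the background is not additive. I can justify subtraction only if it proves stable. CYP79D2 cannot become my new blank, since a weaker enzyme may suppress less.

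4. If anyone needs an attributed amount, I will give max(0, M − B) to M, where M is the candidate mean and B is the no-CYP79 mean. This leaves out sampling error and assumes the candidate does not increase host production.

5. I will count a significant excess over B as support, and a match to B as unresolved. If a comparably active control abolishes the peak while my candidates retain it, I will suspect weak activity and look for the oxime in microsomes supplied with only phenylalanine.

6. Before ranking or excluding substrates, I will try both the aliphatic and aromatic core pathways, which can shift yields severalfold and even change the main product. Any chain elongation genes get their own treatment, since they may hide a product.

My final list will describe what these enzymes accept in tobacco with those partners. Their role in moringa needs separate evidence.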